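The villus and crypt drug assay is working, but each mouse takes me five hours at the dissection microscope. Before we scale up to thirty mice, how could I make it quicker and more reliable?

I'd try replacing hand dissection with serial cryosections cut from the villus tips down to the crypts. You can then freeze everything at necropsy and process it in batches, which also limits drug redistribution.

Take the same segment from each mouse, open it, rinse for a few seconds in cold saline, blot, and freeze it flat with the mucosa up. Mount a 3 to 4 mm square on a pre-faced OCT platform, keeping OCT off the mucosa, and cut 20 µm sections parallel to the surface. Stain every fourth or fifth to locate the boundary, then pool the rest into villus and crypt tubes, discarding the transition. Flatness matters most, so freeze spares. After oral dosing, keep the first sections separate, since they carry luminal drug.

Compare both methods on adjacent tissue from three or four mice, checking separation with alkaline phosphatase for villi and Ki67 or lysozyme for crypts. In the study, mix treatment groups within each batch and include a pooled QC.

If the layers won't separate cleanly, laser microdissection of unstained sections is more precise, or keep your current method and test whether a third as much tissue gives enough signal. If you use the laser, check each layer against hand-dissected homogenate from the same mice, since unequal drug recovery could skew the villus-to-crypt ratio. I'd avoid EDTA shake-off, because drug can leak out during the incubations.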